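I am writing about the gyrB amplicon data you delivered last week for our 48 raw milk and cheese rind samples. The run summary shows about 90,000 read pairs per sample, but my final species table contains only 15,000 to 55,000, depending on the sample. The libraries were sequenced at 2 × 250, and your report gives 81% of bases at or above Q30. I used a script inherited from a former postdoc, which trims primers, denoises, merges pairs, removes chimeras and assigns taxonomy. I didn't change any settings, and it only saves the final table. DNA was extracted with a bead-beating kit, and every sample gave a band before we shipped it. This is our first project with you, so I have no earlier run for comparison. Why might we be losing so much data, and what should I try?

My best bet is that the inherited filtering and trimming settings don't suit this run. Keeping 60% is tolerable, but 17% suggests a fixable problem. Rerun three good and three poor samples, saving read counts after every step, and look for the big drop.

If it comes at filtering, the limits are probably too strict for a run with 81% Q30. In DADA2, trim the poor tails and try maxEE = c(2, 5). Also check that truncLen doesn't exceed the read length after primer removal, because shorter reads are discarded.

If it comes at merging, the reads are probably cut too short to overlap. The two retained lengths should total at least 20 bases more than your longest primer-trimmed amplicon. If that is impossible, analyse the forward reads alone, accepting some loss of resolution.

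Losses at primer removal or above roughly 25% at the chimera step suggest the wrong primers in the script or mishandled degenerate bases.

If reads vanish at taxonomy, the script may be dropping anything without a species name. BLAST the most abundant missing sequences, since they could be cow or fungal DNA, the related gene parE, or rind bacteria absent from your database. With broad gyrB primers, parE can supply most of the reads from some lactic acid bacteria, so dropping it undercounts them. If you find it, add parE references and sum both genes per species. Check the resulting proportions against a mock community or 16S on a few samples, as the parE share varies with species and primers.

You are unlikely to need resequencing, as 15,000 reads usually describes the main species. Do fix the loss before comparing proportions, because it may affect some species more than others.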